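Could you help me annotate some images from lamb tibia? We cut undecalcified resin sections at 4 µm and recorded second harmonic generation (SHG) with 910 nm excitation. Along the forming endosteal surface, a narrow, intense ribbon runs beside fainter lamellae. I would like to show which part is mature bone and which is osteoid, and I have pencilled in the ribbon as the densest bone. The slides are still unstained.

That ribbon is probably deep osteoid. In sections like yours, expect this unmineralized layer to outshine mature bone even though it holds far fewer fibrils. Ordered collagen molecules suffice for SHG, and mineral possibly weakens the signal from bone.

Map calcium and phosphorus on the exact section you imaged, because a consecutive one will not match closely enough. Overlay the maps on the SHG using osteocyte lacunae. Label mineralized matrix as bone, and provisionally label the adjoining mineral-poor ribbon as deep osteoid. Support for this brightness pattern is limited, so let the overlay decide.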